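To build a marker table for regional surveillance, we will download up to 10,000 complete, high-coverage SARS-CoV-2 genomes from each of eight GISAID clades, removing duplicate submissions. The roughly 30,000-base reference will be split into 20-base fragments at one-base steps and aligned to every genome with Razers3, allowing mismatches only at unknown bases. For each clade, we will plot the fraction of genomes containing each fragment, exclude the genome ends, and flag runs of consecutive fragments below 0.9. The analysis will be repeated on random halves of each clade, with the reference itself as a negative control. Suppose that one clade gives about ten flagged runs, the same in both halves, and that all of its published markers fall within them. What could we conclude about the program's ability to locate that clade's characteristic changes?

The readout responds to the loss of an exact 20-base match. A substitution carried by most of a clade removes the 20 fragments that overlap it, producing a run that falls close to zero. If the program were blind to such changes, the plot would be flat, or its dips would be unrelated to the markers. Ten short runs touch only roughly 1% of the genome, so capturing every published marker by chance is not credible.

Fragment length could matter if a mutated site were masked by a match elsewhere, or if background variation pulled ordinary fragments below the threshold. There are about a trillion possible 20-mers and only 30,000 positions, so masking is negligible outside repeats. Scattered private mutations, at a few tens per genome, cost a typical fragment roughly 1–2% of its matches, well short of the 10% required. Length therefore mainly sets resolution, with nearby changes merging into one run.

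Other things can produce a dip. A sublineage mutation present in more than a tenth of the genomes will do so, as could a recurrent sequencing artefact. Both would repeat in random halves, and neither would appear in the reference control. However, high-coverage filtering and tolerance of unknown bases limit missing-data effects, and these sources would add runs without explaining the recovery of all the known markers. They affect how the extra runs are labelled.

The result would support the conclusion that the program reproducibly locates this clade's known characteristic changes, to within a short window. It would not make every run a clade-specific marker, since changes inherited from an ancestral clade also differ from the reference. Before a run enters the table, its depth should be compared across all eight clades and the underlying base change read from the sequences.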